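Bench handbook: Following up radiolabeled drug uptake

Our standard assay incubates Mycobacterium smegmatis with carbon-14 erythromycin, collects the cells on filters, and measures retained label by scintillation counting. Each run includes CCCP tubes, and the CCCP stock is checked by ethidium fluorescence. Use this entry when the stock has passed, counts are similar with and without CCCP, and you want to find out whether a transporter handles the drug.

1. Record "no detectable CCCP effect" and keep proton-driven candidates alongside ATP-driven ones. Whatever the detector, a dose that raises ethidium can miss another substrate's efflux. This is thinly documented, so check it with the steps below.

2. Deplete candidates by CRISPRi for 18–24 hours, including a non-targeting guide. This tests each pump without relying on CCCP.

3. Fix half of each culture in paraformaldehyde for an hour, starting at 4% for counting and 2% for ethidium. Pumping stops, but gross leaks remain.

4. Confirm that CCCP raises ethidium only in unfixed cells and a known wall defect raises it in both. Otherwise, the comparison is unreliable.

5. Divide blank-corrected filter counts by (initial medium counts × optical density) to correct for loading.

6. Calculate depleted-to-undepleted ratios within live and fixed samples across biological replicates, since fixation changes the baseline. A live-only rise suggests efflux, and a shared rise suggests permeability. Metabolism-dependent uptake or breakdown undermines this reading.

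7. Add back guide-resistant active or inactive protein at similar levels, with any operon partner. If only active protein lowers counts, its activity is required, although direct transport remains unproven.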